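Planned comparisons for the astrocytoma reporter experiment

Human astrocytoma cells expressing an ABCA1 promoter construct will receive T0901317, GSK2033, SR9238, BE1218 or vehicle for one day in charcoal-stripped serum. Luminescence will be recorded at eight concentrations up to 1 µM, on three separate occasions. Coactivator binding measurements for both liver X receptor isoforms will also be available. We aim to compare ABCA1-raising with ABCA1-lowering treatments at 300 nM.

Conventionally, the three biphenyl sulfones would be pooled as "inverse agonists", but that name and their common chemistry do not guarantee a common direction. We tentatively expect partial activation from BE1218 and suppression from GSK2033 and SR9238, although reports on BE1218 conflict.

We will therefore fix groups only after computing 100 × (compound − vehicle)/(T0901317 maximum − vehicle) at 300 nM. Positive values will enter the raising group, with partial agonists shown separately, and negative values the lowering group. Values indistinguishable from zero will stay unassigned. LXRβ recruitment of SRC1 will support these assignments without overriding them.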